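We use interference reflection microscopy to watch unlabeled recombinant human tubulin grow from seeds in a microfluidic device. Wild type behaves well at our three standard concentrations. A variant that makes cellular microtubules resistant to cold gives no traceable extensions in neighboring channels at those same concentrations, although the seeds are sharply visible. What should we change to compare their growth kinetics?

Titrate the pure variant to well below the lowest concentration at which your wild type grows. It may assemble so readily that your standard loads polymerize away from the seeds, whatever optics you use. Should the two working ranges be separate, compare the fitted slopes of growth rate versus concentration. Only if nothing works, run a 1:1 mixture with wild type against pure wild type at equal totals. Choose totals whose wild-type half cannot grow alone, and verify that in a spare channel. Mixing has only limited support, from yeast, and measures the mixture's kinetics.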